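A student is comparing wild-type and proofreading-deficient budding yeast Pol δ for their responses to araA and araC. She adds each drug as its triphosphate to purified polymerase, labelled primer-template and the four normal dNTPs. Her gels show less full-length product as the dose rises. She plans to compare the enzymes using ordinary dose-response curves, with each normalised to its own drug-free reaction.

These bands arise as polymerase extends primers while analogues compete with normal nucleotides.

**1. When does drug activation limit such comparisons?**

It does so in living yeast, which phosphorylates araA and araC poorly. Human adenosine kinase plus deoxycytidine kinase overcomes this on suitable defined medium without an added transporter.

**2. Does that apply here?**

It does not, because she supplies the active triphosphates directly to the polymerase.

**3. How should she proceed?**

She should fit her normalised curves as planned, keeping dNTP concentrations, active enzyme and reaction times matched across replicates.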